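A cell on the surface of a leaf can look like a jigsaw piece, with lobes reaching in all directions. Automated outlining can report smaller, rounder shapes than a person tracing them, probably because it loses or fragments the elaborate ones. A mutant with extra lobes can then pass for normal.

Or take metals bound to organic matter in a river. At natural pH, most of the carrier molecules are charged and flow straight through the collecting cartridge. Little metal in your extract need not mean little in the river. Both measurements describe the survivors of a selection, and tempt us to speak about everything that went in.

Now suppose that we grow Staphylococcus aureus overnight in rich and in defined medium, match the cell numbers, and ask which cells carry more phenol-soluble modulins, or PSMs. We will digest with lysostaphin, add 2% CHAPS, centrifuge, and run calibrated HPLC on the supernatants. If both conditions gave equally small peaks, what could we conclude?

There is a selection between these cells and the detector as well, and a selection can both shrink a signal and flatten a difference. Our supernatant corresponds to the outlined cells and the captured metal, while our pellet is what nobody examined. PSMs are amphipathic, and may follow released proteins or lipids into that pellet. We could wrongly announce that the cells carry little peptide and that medium makes no difference. All we could really say is that the cleared extracts were similar.

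Adsorption remains a conjecture. What is known, though only for one strain, is that lysing before CHAPS extraction recovers less PSM than washing intact cells, even though it releases more protein. A cleared lysate therefore cannot stand for the total cell-associated pool, and we don't know that the loss is equal in both media.

Make the comparison with unbroken cells. Pellet 5 ml, vortex for 10 minutes in 300 µl of 6 M guanidine hydrochloride, and spin at about 20,000g for 5 minutes. On a gel, that wash should show fewer protein bands than an equivalent lysate. Analyse the spent medium separately, and confine your conclusion about the cells to extractable surface PSM.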